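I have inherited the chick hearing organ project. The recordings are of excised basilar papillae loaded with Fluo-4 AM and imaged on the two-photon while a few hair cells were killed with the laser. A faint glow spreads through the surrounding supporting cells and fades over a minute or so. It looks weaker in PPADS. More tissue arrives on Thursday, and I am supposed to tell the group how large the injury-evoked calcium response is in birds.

Would this tissue glow without the dye? Damaged mouse cochlea can brighten with no indicator, presumably because ATP shrinks supporting cells and alters the optics. That signal also lasts about a minute and falls with PPADS, so neither observation proves calcium here. The evidence is thin and comes from mice, so I need to check chick on our rig.

On Thursday I will mock-load several papillae without Fluo-4, since an intermittent signal could be missed in one. I will ablate them alongside loaded ones, matching age, position, depth, power, gain and lesion size.

After subtracting a quiet background region, I will take F₀ from the 30 seconds before ablation and compare ΔF = F − F₀. Relying on ΔF/F₀ would exaggerate changes in the dim, unloaded tissue. Both groups will get PPADS tests within each papilla, using fresh sites and drug-free pairs to control for order.

I will call the glow calcium if it follows loaded cells' outlines, and both its size and its reduction by PPADS clearly exceed those without dye. Until then, I have a PPADS-sensitive fluorescence increase.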